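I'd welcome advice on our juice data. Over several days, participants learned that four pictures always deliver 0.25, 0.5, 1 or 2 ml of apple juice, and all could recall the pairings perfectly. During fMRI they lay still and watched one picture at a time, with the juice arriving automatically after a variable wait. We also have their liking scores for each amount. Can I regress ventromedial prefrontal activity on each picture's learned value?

A hasty verdict would dismiss your value effect as unmeasured confidence, and would misread this task. That worry arises when people choose between options while learning. Their belief that they chose correctly climbs with the chosen value, and either could drive ventromedial prefrontal activity. Such tasks need trial-by-trial ratings competing with value in the same regression.

Your participants watched single pictures and received juice automatically, so they had no decision to feel confident about. The pairings were also fixed and fully learned, making the smallest amount as predictable as the largest. Go ahead with your analysis.

Assign each picture the participant's liking score for its amount, and use that to modulate picture onset. Model juice delivery separately, and include motion regressors, since swallowing moves the head. Average the value coefficient within an independently defined ventromedial prefrontal mask, then test it against zero across participants. You need no confidence scale. Describe a positive result as activity tracking anticipated reward value during passive viewing.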